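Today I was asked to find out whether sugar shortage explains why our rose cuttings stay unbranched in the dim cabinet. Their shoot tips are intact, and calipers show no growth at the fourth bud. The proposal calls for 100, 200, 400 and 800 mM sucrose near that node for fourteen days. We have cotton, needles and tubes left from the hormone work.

Threading every plant is tempting, but only 100 and 200 mM belong on wicks. Once sucrose reaches roughly 300 mM, it can crystallize along cotton even when shielded from drying. My strongest treatments could then look inactive because so little arrived.

For 400 and 800 mM, I will use the fourth leaf's rachis, its central stalk, which can sit directly in liquid. I will strip it to the two leaflets closest to the stem, plunge the newly cut end into a supported 1.5 mL tube, and top up as needed. A week later I will shorten it by 0.5 cm and return it at once, or earlier if weighing against an evaporation blank shows no uptake.

The wounds differ, so each route needs its own mannitol controls and its own analysis. Wick-fed benzylaminopurine at 100 µM will test whether the buds can respond. Since the method rests on one cultivar, I will also inspect the remaining wicks for crystals and check stem delivery with ¹³C-sucrose. Any negative result will apply only to this cabinet's light level.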